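A fading primer band might suggest that a DNA cleanup has worked. But when a reaction containing the polymerase Dpo4 is cooled for primer digestion, spare primers can pair, and the polymerase extends them into duplexes that resist digestion. It must be removed first. In general, a mixture keeps reacting after we consider it finished, unless we intervene.

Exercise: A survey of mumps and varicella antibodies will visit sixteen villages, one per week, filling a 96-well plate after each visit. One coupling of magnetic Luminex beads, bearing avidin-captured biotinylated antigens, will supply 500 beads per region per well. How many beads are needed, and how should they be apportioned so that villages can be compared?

Solution: The arithmetic assumes that a finished preparation stays constant. The coupled beads correspond to the completed DNA reaction, and refrigeration to the cooling that fails to halt it. Over weeks at 4°C, signals can climb or sink, especially for biotinylated antigens, probably because the proteins change. Bead age would masquerade as geography.

Unlike the polymerase, the antigen cannot be removed. Instead, use the fact that these beads withstand one freeze-thaw in their usual buffer. A plate with 25% excess takes 96 × 500 × 1.25, or 60,000 beads per region. Sixteen runs, two spares and two check aliquots require 1.2 million per region. Freeze nineteen aliquots at −80°C immediately after coupling and blocking, and refrigerate the twentieth for comparison with a thawed one after 24 hours. Each week, use one new aliquot per region alongside freshly thawed control serum, without refreezing.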